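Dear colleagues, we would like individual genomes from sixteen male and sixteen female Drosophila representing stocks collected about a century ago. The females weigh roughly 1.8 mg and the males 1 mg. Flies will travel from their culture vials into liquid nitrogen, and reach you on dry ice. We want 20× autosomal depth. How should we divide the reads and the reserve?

Unequal body sizes can matter when preservation is slow, because a larger body may decay for longer before it dries. That is possibly why, among old pinned flies, females can give the weaker libraries while a 1 mg male still yields a good genome. Laboratories report mixed results on this, so with pinned material we would ask you to check both sexes in a pilot.

That explanation needs an interval in which the fly is dead, moist and warm. Yours will have none, since only the stocks are old and the individuals will be frozen alive. Either sex should provide plenty of intact DNA.

We will therefore use our standard procedure. Send one fly per tube, and we will normalise DNA input, pool the libraries in equimolar amounts for 20×, and keep the ordinary reserve available to any sample, regardless of sex.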